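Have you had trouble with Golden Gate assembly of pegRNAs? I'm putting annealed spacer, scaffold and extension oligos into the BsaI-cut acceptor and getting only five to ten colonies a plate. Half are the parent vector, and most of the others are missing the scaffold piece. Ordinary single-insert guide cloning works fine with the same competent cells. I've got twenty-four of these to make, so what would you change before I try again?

My first suspect is missing 5' phosphates. Standard oligos come without them, and single-insert cloning still works because the cut vector supplies a phosphate at each end. Your scaffold joins only other oligos, so it can't ligate at either junction unless they're phosphorylated, leaving you with parent vector and rare misassemblies.

Here is what I'd change, in order:

- Phosphorylate all three duplexes. Mix 1 µL of each 100 µM oligo in 10 µL of T4 ligase buffer with 0.5 µL T4 PNK, incubate for 30 minutes at 37°C, heat to 95°C for 5 minutes and cool slowly. Use fresh buffer, since its ATP degrades with repeated thawing.
- Check the overhangs by assembling one construct in software. If you already phosphorylate, this is the likeliest cause. Look for a scaffold from a different protocol, or spacer and extension ends that can join each other.
- Keep the inserts equimolar. About 1 µL of each at 0.1 to 1 µM with 30 to 50 ng of vector is a reasonable start. If the scaffold oligos are old or only desalted, reorder them purified and phosphorylated, since all twenty-four depend on them.
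- Cut the parent background by gel purifying the digested backbone and keeping BsaI in the reaction. Run about 15 to 30 cycles of 5 minutes each at 37°C and 16°C, then finish with 15 minutes at 37°C and 15 at 80°C. If yours is the RFP dropout acceptor, skip the red colonies.

Try two constructs first, with and without phosphorylation, alongside a vector-only control. A jump in colonies with PNK gives you the answer overnight. Sequence two or three from each, since oligo errors are common, then do the rest from one master mix.

If that still fails, order each whole pegRNA as a gene fragment with flanking BsaI sites, padded to the supplier's minimum length. It costs more, but turns all twenty-four into the single-insert cloning that already works for you.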